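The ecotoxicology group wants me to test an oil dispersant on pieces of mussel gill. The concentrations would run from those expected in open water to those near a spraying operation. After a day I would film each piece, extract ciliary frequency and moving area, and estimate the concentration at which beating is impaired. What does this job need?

The upper concentrations might kill the gill, so I need a measure of survival that doesn't depend on motion. Surfactant-exposed human bronchial MucilAir can give high ciliary readings when largely dead. The same mismatch isn't established for mussels, but possible lethality is reason enough to add health assays. An area threshold alone would only tell me that something moves.

I'll keep similarly sized pieces in individual wells so that each video has its own health data. After filming, I'll rinse each piece, run resazurin in seawater and fix it for histology. Vehicle-treated pieces will define full viability, and deliberately killed pieces will show what dead gill reads.

Before fitting, I'll set frequency and area against viability, piece by piece. Healthy gill with little movement stays in as evidence of ciliary impairment. Damaged gill with plenty of movement sends me back to the recording. If the cilia are attached and beating, I'll describe them as survivors in injured tissue. If the signal comes from loose cells, debris or drift, I'll leave it out of the curves.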